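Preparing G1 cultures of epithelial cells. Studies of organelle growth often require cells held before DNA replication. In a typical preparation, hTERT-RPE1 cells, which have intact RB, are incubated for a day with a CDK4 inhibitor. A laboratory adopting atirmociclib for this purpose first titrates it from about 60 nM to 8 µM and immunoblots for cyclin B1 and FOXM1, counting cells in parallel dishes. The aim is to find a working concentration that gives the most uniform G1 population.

The customary approach is to use a generous excess, assuming that the response levels off. Excess inhibitor can, however, change the phase of arrest. At a few micromolar, atirmociclib may reach CDK1 or CDK2 and retain cells in G2/M. Counts stay flat, while cyclin B1 and FOXM1, depleted at intermediate doses, partially return.

Begin instead with inhibition constants for the whole CDK family, preferably from one platform. Estimate each IC50 as Ki × (1 + [ATP]/Km), remembering that serum binding raises the dose required. If the series approaches the estimates for CDK1 or CDK2, allow for a trough and an upturn. No rebound is expected within the selective range.

Run replicate twofold dilutions and measure DNA content and RB phosphorylation at each. Choose the lowest concentration giving strong G1 enrichment with reduced phospho-RB. Confirm that it has little effect on RB-deficient cells and that a more selective inhibitor gives a similar profile.

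The link to other kinases remains correlative. Repeat the titration whenever the cell line or exposure time changes.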